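Imaging tagged lamins is meant to reveal whether a mutation spoils their assembly into the mesh lining the nucleus. However, a lipid anchor can hold even a poorly assembling mutant in place. The defect shows when the mutant is made without its anchor.

Inhibitors can be just as misleading. Two proteases trim annexin A2 on endothelial cells to nearly the same size, so a fragment persists when either is blocked. Blocking both preserves the protein. Each case has two ways of producing one observation.

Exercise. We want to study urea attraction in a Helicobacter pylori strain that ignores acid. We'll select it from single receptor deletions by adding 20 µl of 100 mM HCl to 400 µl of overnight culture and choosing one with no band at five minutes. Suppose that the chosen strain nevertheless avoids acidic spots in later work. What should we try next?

Solution. Only one contributor has been removed, and an outcome with several contributors can outlast any one of them. Escape corresponds to the lamin's position or the annexin fragment, and the remaining receptors to the anchor or the unblocked protease. Trying more single deletions could make every true sensor look unnecessary.

The comparison suggests combining deletions, but here the assay must change too. The dose can drop the pH of the whole culture by about two units. Probably as a result, failure to band needn't mean failure to sense a gradient. Complementation and salt controls can't tell these apart.

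Retest single and double deletions at a microinjection needle passing 25–100 mM HCl at around 0.4 picolitres per minute, with background pH steady. Film the first 30 seconds, in which wild type should clear. Include pairs of receptors whose single mutants looked normal. Finally, mix urea with the acid, using urea-free medium. Sensing cells should gather outside a clear zone, while the strain you want should reach the tip.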